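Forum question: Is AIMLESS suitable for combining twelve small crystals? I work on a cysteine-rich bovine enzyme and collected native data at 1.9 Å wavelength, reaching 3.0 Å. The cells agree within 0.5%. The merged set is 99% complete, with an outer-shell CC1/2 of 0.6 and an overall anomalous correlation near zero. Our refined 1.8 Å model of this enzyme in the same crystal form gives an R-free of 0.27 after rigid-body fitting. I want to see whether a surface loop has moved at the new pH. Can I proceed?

Best answer: Yes, carry on with your AIMLESS file. Your phases come from an existing model of the same crystal form, and your question can be answered with ordinary amplitudes.

A flat anomalous correlation would deserve attention if you were trying to solve the structure from its sulfurs. In that work, Friedel mates differ by around 1%, and small scaling errors can wipe out the information you need. One would then remerge everything in phenix.scale_and_merge before blaming the crystals. A map of your loop uses the average of the mates, so it does not depend on recovering their difference. Your completeness and CC1/2 are the relevant statistics, and both are adequate.

Keep the free-R flags from the earlier structure and refine with restraints appropriate to 3.0 Å, using the high-resolution model as a reference. Remove the loop, refine again to reduce model bias, and inspect the 2mFo−DFc and mFo−DFc maps. Rebuild where the density supports it, remembering that very small shifts will be hard to establish at this resolution.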